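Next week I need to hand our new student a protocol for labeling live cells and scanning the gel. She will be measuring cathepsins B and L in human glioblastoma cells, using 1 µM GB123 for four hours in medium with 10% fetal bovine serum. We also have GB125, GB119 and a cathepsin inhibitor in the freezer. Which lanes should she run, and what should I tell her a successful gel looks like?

I mustn't write that the negative control should be blank. GB125 has an unreactive amide where GB123 has its warhead, yet in these cultures both give a strong band at about 66 kDa that persists through SDS-PAGE. Without a warning, she might decide she had swapped tubes, or count the band as another protease. I'll explain that it appears to be albumin, probably picking up probe nonspecifically from the medium.

Her gel needs three sample lanes next to one another: GB123, GB125, and GB123 after inhibitor pretreatment. The first two show her which labeling happens without a warhead, and anything strong in both stays out of her activity figures. The third identifies the cathepsins, whose bands vanish with the inhibitor. They sit well below 66 kDa, so she can draw a separate box around each.

Should I start her on GB119? Being quenched, it gives only a faint upper band, but it mostly sees cathepsin L and she needs B too. The protocol will specify GB123, two cathepsin measurements, and a note saying that the 66 kDa band is expected background.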